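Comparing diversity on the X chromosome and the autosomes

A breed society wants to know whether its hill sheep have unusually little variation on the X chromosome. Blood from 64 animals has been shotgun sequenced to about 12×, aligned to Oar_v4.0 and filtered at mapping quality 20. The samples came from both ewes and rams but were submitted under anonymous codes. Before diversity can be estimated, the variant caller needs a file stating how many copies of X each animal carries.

Read counts reflect both how many copies of a chromosome an animal carries and how well its reads map to the reference. On Oar_v4.0, expect X coverage near three quarters of autosomal coverage in ewes and two fifths in rams, even with deep sequencing. The human requirement that females exceed 0.80 therefore leaves typical ewes unassigned. Dropping them discards much of your sample, while calling them haploid erases their heterozygous sites.

Build the ploidy file from the observed groups instead. Calculate reads per base for each chromosome and divide the X value by each of the 26 autosomal values. The mean of these ratios is Rx, and its standard error (SE) is their standard deviation divided by √26. Plot Rx, confirm two modes, locate them by k-means with k = 2, and put two cutoffs in the gap.

Start by assigning two copies where Rx − 1.96 × SE > 0.65 and one where Rx + 1.96 × SE < 0.50, withholding the rest. These cutoffs lack independent validation, so check some sheep of known sex before calling variants.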